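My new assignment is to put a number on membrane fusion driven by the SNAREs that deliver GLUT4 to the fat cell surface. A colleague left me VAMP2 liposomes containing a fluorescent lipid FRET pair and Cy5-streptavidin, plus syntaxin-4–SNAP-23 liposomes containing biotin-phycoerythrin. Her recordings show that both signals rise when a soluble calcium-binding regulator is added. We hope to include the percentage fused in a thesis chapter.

The usual approach would be to normalize her traces to detergent and call that percent fusion, but this assumes the answer would be the same with the labels on the other partners. With neuronal SNAREs and C2AB, that assumption can fail badly for both lipid and leakage-protected content signals. I have no direct evidence for these adipocyte proteins, so I need to test them.

I will remake her pair alongside its mirror image, in which syntaxin-4–SNAP-23 liposomes carry the lipid dyes and Cy5-streptavidin while VAMP2 liposomes enclose biotin-phycoerythrin. Corresponding batches must agree in protein incorporation, lipid concentration, size and probe spectra. Both pairs will then be measured together, with and without the regulator, from independent reconstitutions and with 5 µM unlabeled streptavidin outside.

The chapter will display both sets of curves. Matching curves with real content mixing would justify calibrating the probes and estimating fusion. A discrepancy beyond batch variation would make me suspect lipid transfer or uneven participation, and I would describe that discrepancy without choosing a favorite curve or averaging them.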